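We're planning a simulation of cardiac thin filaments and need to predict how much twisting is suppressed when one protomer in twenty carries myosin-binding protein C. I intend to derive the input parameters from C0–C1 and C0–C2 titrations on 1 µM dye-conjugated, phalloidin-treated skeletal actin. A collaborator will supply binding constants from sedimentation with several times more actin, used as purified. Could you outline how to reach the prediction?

Your prediction rests on the response per bound fragment, so secure the occupancies before simulating. For C0–C1, constants from concentrated, untreated actin can predict about twice the binding present in samples like yours. A point assigned one fragment per twenty protomers would then carry nearer one per forty, and you would predict about half the true suppression. C0–C2 follows its calculated binding over its effective range, so the model could also acquire a false difference between fragments.

Send your collaborator the conjugated, phalloidin-treated actin and your buffer. Ask for sedimentation of both fragments at 1 µM actin and your assay temperature, spanning every titration point. Samples of 200 µl should keep the pellets measurable. Plot suppression against the measured fragments per protomer, fit any cooperativity on that axis, and read the response at 0.05. Avoid doubling the old parameter, since the discrepancy is approximate and unexplained.

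The shortfall is established at pH 8.0 without regulatory proteins, so check binding afresh if you move to regulated filaments or physiological pH. Build the present model from the directly measured curves.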